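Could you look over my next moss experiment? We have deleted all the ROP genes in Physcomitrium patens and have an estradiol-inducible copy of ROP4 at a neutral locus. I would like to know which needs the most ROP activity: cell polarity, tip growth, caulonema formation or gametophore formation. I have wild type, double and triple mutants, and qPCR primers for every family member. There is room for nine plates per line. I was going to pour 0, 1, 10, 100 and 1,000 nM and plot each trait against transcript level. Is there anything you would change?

Move most of your doses below 1 nM. With XVE/LexA, the entire rescue can unfold in that range, and twofold steps can separate developmental states. Your series could jump from null to nearly normal at its first step, leaving nothing to rank.

1. Pour 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM β-estradiol, plus 1 µM, with equal solvent throughout. This range rests on one ROP2 construct in one laboratory, so your line needs its own calibration.

2. Preculture on about 1 nM, because ROP-null tissue will not yield protoplasts. Regenerate protoplasts for two days, then transfer them to the series. Confirm that solvent-only colonies revert to the null phenotype and that wild type is unaffected by the doses.

3. At five days, score cell shape, subapical cell length and caulonema frequency. Move colonies to ammonium-free medium at the same doses and score gametophores at four weeks. Add liquid cultures if you can, since rudimentary gametophores may appear at lower doses there.

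4. Compare 5 nM with 1 µM before declaring a plateau or failure. Some lines need the higher dose. If it adds expression or rescue, titrate between 1 nM and 1 µM. Recentre with twofold steps wherever the transitions fall.

5. Calculate the fraction restored as transgene transcript abundance divided by the summed wild-type abundance of all ROPs. It may plateau well below one. Check it before blaming poor growth on weak induction, because a strong line can overshoot even at 1 nM and lose polarity.

6. Rank the processes by the lowest dose at which each appears. RT-qPCR may not distinguish low doses that give plainly different plants, so transcript level would make an unreliable axis.

7. Compare the intermediate states with your double and triple mutants as an independent check. Bear in mind that excess caulonemata can signal incomplete rescue.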